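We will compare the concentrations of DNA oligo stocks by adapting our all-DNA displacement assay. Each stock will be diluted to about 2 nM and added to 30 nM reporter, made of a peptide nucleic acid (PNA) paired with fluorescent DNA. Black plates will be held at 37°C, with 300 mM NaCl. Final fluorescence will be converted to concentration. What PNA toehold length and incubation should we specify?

The blanks in this draft invite answers from an assay made of something else. Values obtained that way describe the old system, however well they served there. An oxidant dose that bacteria outgrow in broth can leave agar plates bare, probably because isolated cells cannot deplete it together.

Your broth is the DNA assay, which suggests six bases and a couple of minutes. Converting such an early signal as though it were final would understate every stock.

Under your conditions, displacement from PNA keeps speeding up through ten toehold bases and only nears 10⁵ M⁻¹s⁻¹, about tenfold short of DNA's six-base plateau. Specify the following.

1. Use a ten-base toehold, avoiding purine-rich or self-complementary PNA.
2. Allow roughly 13 to 43 minutes for 90% signal at 30 nM.
3. Read a known standard every 30 seconds for at least an hour, establishing its endpoint independently.
4. Set the incubation from that trace, at twice its time to 90%.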